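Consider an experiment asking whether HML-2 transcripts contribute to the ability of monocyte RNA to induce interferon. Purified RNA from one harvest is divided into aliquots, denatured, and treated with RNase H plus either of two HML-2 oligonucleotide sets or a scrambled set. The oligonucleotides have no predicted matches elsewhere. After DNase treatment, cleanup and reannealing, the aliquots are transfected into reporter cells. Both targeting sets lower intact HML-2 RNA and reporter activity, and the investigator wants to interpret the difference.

Compare each depleted aliquot directly with the scrambled aliquot from the same harvest, at equal RNA input. Confirm cleavage by RT-qPCR across the cut sites, calculating the intact fraction as 2^(−ΔΔCt) relative to reference transcripts and the scrambled treatment. Check that overall RNA integrity is comparable, subtract the mock-transfection background from the reporter readings, and repeat with independent harvests.

More would be required if HML-2 had been silenced in living monocytes. There, lowering one endogenous retrovirus family may also lower distant families, possibly by reducing interferon or NF-κB signaling to their promoters. A sequence search cannot foresee such changes, so other expressed families must be measured before the target receives the credit.

Here, depletion took place after extraction. The aliquots began with the same transcripts, and nothing in the tubes was being transcribed, so promoter feedback could not alter their composition. Unintended cleavage is the ordinary concern, and the sequence search and two independent oligonucleotide sets address it. The usual reading therefore stands: intact HML-2 RNA contributes to this preparation's stimulatory activity.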